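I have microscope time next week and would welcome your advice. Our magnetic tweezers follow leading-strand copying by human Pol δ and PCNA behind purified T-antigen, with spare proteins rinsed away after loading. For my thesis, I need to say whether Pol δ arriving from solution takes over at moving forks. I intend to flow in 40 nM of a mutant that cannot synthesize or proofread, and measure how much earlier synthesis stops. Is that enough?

Add two conditions: 40 nM active Pol δ, and no added polymerase. Your mutant may bind and steady T-antigen without evicting anything, so synthesis could actually last longer.

Measure pause-free stretches in all three. If both proteins extend them equally, favor stabilization that needs no catalysis. If the mutant gives shorter stretches than active enzyme, suspect exchange, then consult the rinsed baseline. Falling below it supports eviction, since filling a vacancy cannot cut a run short. Finding no shortening at 40 nM leaves higher concentrations open, so titrate upward if you can.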